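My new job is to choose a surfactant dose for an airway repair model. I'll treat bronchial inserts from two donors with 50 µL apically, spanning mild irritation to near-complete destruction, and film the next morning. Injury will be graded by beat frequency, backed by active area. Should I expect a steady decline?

The backing comes from the same source as the grade, and two measures with one weak step can go wrong in unison. I'm reminded of protein export reporters freed from a common tether. Starvation possibly delays the release itself, so adding more such reporters can't prove that transport slows.

My weak step is treating pixel changes as beating. Either number can climb again in mostly dead tissue, perhaps as detached cells move. I might pick an apparently moderate injury that leaves almost nothing alive to repair.

So area can't vouch for frequency, and survival must be settled before I fit either. I'll run resazurin on the filmed inserts, trying 50% of vehicle as a cutoff and checking it against pilot histology. Anything below it that also shows high lactate dehydrogenase release or barrier collapse gets recorded as destroyed and omitted from both curves.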